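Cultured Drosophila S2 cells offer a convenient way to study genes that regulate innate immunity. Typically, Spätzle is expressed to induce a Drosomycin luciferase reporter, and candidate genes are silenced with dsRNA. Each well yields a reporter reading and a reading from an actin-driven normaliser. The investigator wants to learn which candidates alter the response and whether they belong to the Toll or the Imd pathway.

Assign pathways by silencing upstream components. The familiar scheme, with Dif and Dorsal under Toll and Relish under Imd, suggests Relish as a negative control. In this assay, however, silencing either Relish or Dorsal removes most induction. Relish dependence alone is therefore no proof of Imd signalling, contamination or an off-target effect. The two factors may cooperate at the promoter, but knockdowns cannot establish that.

1. **Calibrate before screening.** Laboratories have not all obtained the same pattern, so confirm it locally. Expect MyD88, Dorsal and Relish knockdowns to largely abolish induction, and Dif, PGRP-LC, Imd, Tab2 and Kenny knockdowns to largely preserve it. Deliver each dsRNA together with the reporter, normaliser and Spätzle construct. Include induced and uninduced GFP dsRNA wells, and read after about 48 hours.
2. **Scale the readings.** Percent activity is 100 × R(knockdown) / R(induced GFP), where R is the reporter-to-normaliser ratio. The uninduced value represents complete loss of induction.
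3. **Choose upstream controls.** This choice matters most. Use MyD88 as the knockdown that should block the response, and Imd or Kenny as the one that should spare it.
4. **Validate the Imd-side dsRNAs.** They should suppress an Attacin A reporter given four hours of heat-killed E. coli. If the upstream ones work there but spare the Spätzle response, upstream Imd signalling is unlikely to explain the need for Relish. If they reduce both, investigate unintended Imd stimulation.
5. **Place inhibitors.** When a knockdown raises the reporter, combine it with MyD88 or Imd knockdown. Suppression identifies a required adaptor but leaves the order open, since a downstream inhibitor may restrain that adaptor's basal signalling.
6. **Confirm in flies.** Measure several targets with and without infection, because one knockdown can move Attacin A and Diptericin in opposite directions.

Recalibrate for any new cell stock, promoter or stimulus, including constitutively active Toll. Do not extend the pattern to adult flies, whose main Toll effector is Dif.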